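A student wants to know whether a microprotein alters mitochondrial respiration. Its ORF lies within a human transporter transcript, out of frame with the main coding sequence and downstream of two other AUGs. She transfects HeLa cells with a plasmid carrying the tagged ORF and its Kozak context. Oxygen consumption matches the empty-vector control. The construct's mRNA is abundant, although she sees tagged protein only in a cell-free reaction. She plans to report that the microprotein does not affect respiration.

**1. Does the experiment support her conclusion?**

No, because she has not shown that the cells made the microprotein. Ribosomes can scan past an internal ORF cloned with only its Kozak context. The native sequence she discarded may promote expression strongly enough to outweigh both upstream AUGs.

**2. What should she do before measuring respiration again?**

She should compare her plasmid with two carrying everything from the transcript's 5′ end, one intact and one with the upstream AUGs mutated. Keeping tags and 3′ sequences identical, she should measure protein and mRNA in HeLa cells. The AUG-free native leader is the best candidate for yield, since upstream AUGs still repress within a given leader. She can then repeat the assay with a construct that expresses, using its start-codon mutant to verify the band and any phenotype.

**3. Could she choose the construct by cell-free yield?**

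No. A native leader's advantage with plasmids can diminish with mRNA delivery and reverse in extracts. This pattern rests on little evidence, so she must check her own ORF under her assay conditions.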